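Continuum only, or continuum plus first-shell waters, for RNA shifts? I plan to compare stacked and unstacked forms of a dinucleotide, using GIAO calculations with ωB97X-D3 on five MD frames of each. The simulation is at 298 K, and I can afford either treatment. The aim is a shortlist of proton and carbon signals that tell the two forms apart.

Consider what five frames can tell you about something that rearranges in picoseconds. The measurement sees its average, while each frame catches one chance configuration. Adding that detail to a model can bring the mean closer to reality while making individual values much noisier. For telling two groups apart, that is often a bad trade, because a steady bias drops out of the difference and noise stays.

Your fast variable is the water around the bases and sugars. If its placement moves a shift as much as unstacking does, the two forms will overlap and your shortlist will be too short.

For disordered peptides with about five snapshots per state, explicit waters can wipe out most of the separation, even though they help absolute amide proton shifts. Not every lab finds this, and I can only suspect it for RNA.

I'd start with continuum only. Relax each frame within its frozen shell, strip the waters, and use COSMO with ε = 78.4. Score each nucleus as the difference in means divided by the pooled standard deviation, and shortlist those above 3.29. Don't preselect by atom type, which is a poor guide in peptides. Then check by running the same ten frames with waters within 4 Å. If the spreads grow while the gaps stay similar, use the continuum list.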